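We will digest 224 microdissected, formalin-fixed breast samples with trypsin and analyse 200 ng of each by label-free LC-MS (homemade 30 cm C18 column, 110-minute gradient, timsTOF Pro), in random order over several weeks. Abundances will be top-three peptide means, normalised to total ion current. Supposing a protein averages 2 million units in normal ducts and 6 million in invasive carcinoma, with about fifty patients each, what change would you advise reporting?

Let's ask what separates our two groups besides the disease. Over several weeks the column will age and sensitivity will wander, but random order spreads both groups across those changes, and normalisation removes much of the shared variation. To manufacture a threefold difference, we would need large drift and a strong imbalance in run dates. With about fifty patients per group, that is very unlikely, so drift mainly adds scatter.

Next, do peptide response factors cancel? Top-three intensities are only approximate when comparing different proteins, but we are comparing one protein with itself. With the same peptides used across samples, those factors largely divide out.

Then we have the denominator. Normal ducts may bring more matrix, and tumour cells may hold more protein each. For dilution alone to explain our result, about two thirds of the normal signal would have to come from extra material, which is unlikely after microdissection. Our measure is nevertheless a share of total protein, so we shouldn't translate it into copies per cell.

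We should report about threefold higher relative abundance in invasive carcinoma than in normal ducts, a log2 fold change of about 1.6, with no further correction for drift.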